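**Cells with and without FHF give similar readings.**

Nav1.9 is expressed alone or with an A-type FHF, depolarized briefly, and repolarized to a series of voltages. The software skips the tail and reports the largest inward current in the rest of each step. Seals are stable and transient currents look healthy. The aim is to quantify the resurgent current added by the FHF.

The telling detail is when the reported maximum occurs. FHF-driven resurgence crests at around 2 ms. A maximum tens of milliseconds later, on a trace that does not decay, belongs to an FHF-independent component, probably window current.

Move the search cursors to begin once control tails have mostly gone and end before the slow climb. Report that leak-subtracted peak as a percentage of peak transient current. Turn off end-of-step baseline subtraction, which makes resurgence read too low. To confirm, lengthen repolarization to 1 s. The hump should vanish while the late current remains.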